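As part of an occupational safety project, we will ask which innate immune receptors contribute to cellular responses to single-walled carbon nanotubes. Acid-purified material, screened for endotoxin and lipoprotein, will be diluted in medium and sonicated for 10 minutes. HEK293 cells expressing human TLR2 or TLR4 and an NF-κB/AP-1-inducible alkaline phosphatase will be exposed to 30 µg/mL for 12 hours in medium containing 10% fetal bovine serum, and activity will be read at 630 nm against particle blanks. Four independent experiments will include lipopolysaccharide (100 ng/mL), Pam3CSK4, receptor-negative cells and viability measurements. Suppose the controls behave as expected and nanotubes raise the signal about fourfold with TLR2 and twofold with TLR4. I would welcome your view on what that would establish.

The reporter responds to NF-κB/AP-1 activation from any source, so the comparison with receptor-negative cells carries much of the argument. General particle stress should activate those cells too. Your particle blanks address absorbance by the black material at 630 nm, and the viability measurements address differences in cell survival.

Microbial contamination is the obvious alternative for these two receptors. Nanotubes can interfere with screening assays, so spike recovery is worth having on record. However, you have acid-purified the material and screened for both relevant ligand classes. Active amounts would have to escape both precautions, and endotoxin alone would not explain the larger TLR2 response. I consider this unlikely.

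I also considered the serum. Proteins will certainly coat the tubes in 10% fetal bovine serum, and the coat may mask the carbon or help present it to a receptor. Free serum is present in the control wells, though, so it cannot explain the increase by itself. Even if adsorbed proteins mediated the entire effect, it would still be a nanotube-induced, receptor-dependent response, and inhaled tubes also acquire a coat in the lung. This would overturn a claim that the receptors recognise bare carbon, but your question is which receptors contribute.

The result would establish that this nanotube preparation, at 30 µg/mL in serum-containing medium, activates NF-κB/AP-1 signalling through both human TLR2 and TLR4 in these reporter cells. The fourfold and twofold responses make TLR2 the stronger lead, although they do not rank receptor affinity, because the lines can differ in receptor abundance and dynamic range. Direct binding and relevance at workplace doses would remain open. Blocking or deleting each receptor in human macrophages, across a dose range, would be the natural next step.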